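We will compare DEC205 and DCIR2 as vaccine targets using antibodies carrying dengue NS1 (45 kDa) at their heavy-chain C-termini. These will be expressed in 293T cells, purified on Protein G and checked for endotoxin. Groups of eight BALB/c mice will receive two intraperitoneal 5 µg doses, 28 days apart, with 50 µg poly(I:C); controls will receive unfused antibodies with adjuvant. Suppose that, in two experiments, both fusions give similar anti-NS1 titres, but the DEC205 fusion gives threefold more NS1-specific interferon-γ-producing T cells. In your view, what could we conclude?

My first thought is that this targeting method was established with peptides and well-behaved proteins such as ovalbumin. It relies on the cargo leaving the antibody able to fold and bind, and on the antibody deciding where the cargo goes. I want to see whether NS1 meets those conditions.

Could 45 kDa on each heavy chain spoil receptor binding? NS1 is about the size of ovalbumin, and the C-terminus lies at the opposite end of the molecule from the binding sites. Secretion and Protein G capture also argue against gross misfolding, although they do not prove binding. To create a false difference, the cargo would have to disable the DCIR2 antibody much more than the DEC205 antibody despite occupying the same position. That seems unlikely, and staining receptor-bearing cells would be a simple confirmation.

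NS1 does differ from ovalbumin in that it oligomerizes and sticks to cell surfaces, so some uptake could bypass the intended receptors. Both constructs carry the same NS1, however, so I would expect this to narrow the gap between them rather than produce a reproducible threefold advantage. The direction also makes biological sense, since DEC205 delivers antigen to the dendritic cell subset particularly good at cross-presentation and Th1 priming with poly(I:C), while the DCIR2 subset supports antibody responses well.

I would conclude that, at this dose and with this adjuvant in BALB/c mice, the DEC205 fusion is the better inducer of NS1-specific interferon-γ-producing T cells, while the two give comparable antibody titres. That makes DEC205 the preferred target if the cellular response is the goal. Measuring how much either improves on untargeted antigen would take an irrelevant antibody fused to NS1, and protection would need its own experiment, but the head-to-head comparison stands.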